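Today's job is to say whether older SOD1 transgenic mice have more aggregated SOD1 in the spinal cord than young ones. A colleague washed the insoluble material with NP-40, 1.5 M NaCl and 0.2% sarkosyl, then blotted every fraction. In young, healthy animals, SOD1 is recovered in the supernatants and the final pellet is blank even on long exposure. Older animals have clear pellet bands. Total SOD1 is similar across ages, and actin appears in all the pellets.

A hasty verdict would reject these blots because they contain actin, and would spend tissue on an extraction we do not need. Residual actin matters when the target normally binds it. The pellet can then hold a large functional pool of the target, and a fall in that pool can outweigh a gain in aggregates.

Is there any such pool here? The young cords answer that. Their pellets retain actin but have no detectable SOD1, although plenty went into the preparation. Normal SOD1 washes out, so there is no functional signal whose loss could reverse the comparison. Harsher washing might also remove some real aggregates.

I will use the existing preparation. I will check that the lanes represent equal amounts of starting tissue, measure bands within the linear range, and express each pellet signal relative to that animal's total SOD1. Each mouse counts as one replicate, with blank lanes recorded as below detection. If the difference holds across animals, I will report more detergent-insoluble SOD1 with age, consistent with increased aggregation.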